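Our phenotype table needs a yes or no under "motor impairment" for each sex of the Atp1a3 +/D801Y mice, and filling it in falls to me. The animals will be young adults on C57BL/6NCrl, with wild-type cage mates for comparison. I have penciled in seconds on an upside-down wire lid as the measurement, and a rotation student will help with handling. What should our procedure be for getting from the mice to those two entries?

A hang time is produced by whatever keeps a mouse off the floor. A wild type usually spends it climbing around the lid. These mutants move less, and sometimes hook their hind paws and wrap their tails, which probably helps keep them there. The stopwatch treats both performances alike, and the genotypes don't differ significantly. Yet the mutants drop from a thin rod much sooner than wild types, so my penciled plan could put "no" beside a large deficit.

Here is what I'll give the student instead.

1. Record every lid trial on video, framed to include all four paws and the tail. Enter movement, hooking and wrapping next to the seconds.
2. Schedule each animal for the rod too. Balance which test comes first within each sex and genotype, and rest the mice in between.
3. Build the complete apparatus, with a 36-inch metal rod of 3 mm diameter held between posts 24 inches over padding. Keep to all of it, because support, height and required movement change together between the two tasks.
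4. Run three rod trials per mouse, stopping each at 60 seconds. Write down when it falls, whether it gets its hindlimbs up and how far it travels.
5. Mark a mouse that reaches a post as successful, however few seconds it took.

I'll then compare genotypes within each sex on both tasks. Using the same animals means that a disagreement between lid and rod can't be put down to different cohorts. If only the rod separates them, we'll extend the lid test to several minutes in case the time limit masks poorer endurance, and use a grip meter to help tell weakness from poor control.

Wherever mutants fall from the rod sooner than their cage mates, I'll enter "yes", name the task, and give grip strength a separate column.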